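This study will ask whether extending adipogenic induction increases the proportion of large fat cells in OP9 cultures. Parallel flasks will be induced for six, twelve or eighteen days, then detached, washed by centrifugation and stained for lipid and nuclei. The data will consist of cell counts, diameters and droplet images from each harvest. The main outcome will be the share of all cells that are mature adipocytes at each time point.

The counts will come from cells retained after washing, so they depend on which part of the tube is kept. At six days, OP9 adipocytes pellet with the other stages and form no surface layer. That observation is qualitative, and behaviour after longer induction is not established. Because other cultured adipocytes can float, always keeping just one fraction could confuse a change in recovery with a change in differentiation.

At every time point, we will therefore reserve a well-mixed, unspun aliquot and centrifuge a small test sample. We will count and measure nucleated, lipid-rich cells in its surface, supernatant and pellet, then compare these with the aliquot to detect losses. Maturity will be scored from both diameter and droplet appearance, since small OP9 cells often stain for lipid.

The outcome will be mature adipocytes divided by all nucleated cells, each summed across fractions and reported beside the unspun value. We will retain every pellet, and will wash and include any floating layer that appears.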